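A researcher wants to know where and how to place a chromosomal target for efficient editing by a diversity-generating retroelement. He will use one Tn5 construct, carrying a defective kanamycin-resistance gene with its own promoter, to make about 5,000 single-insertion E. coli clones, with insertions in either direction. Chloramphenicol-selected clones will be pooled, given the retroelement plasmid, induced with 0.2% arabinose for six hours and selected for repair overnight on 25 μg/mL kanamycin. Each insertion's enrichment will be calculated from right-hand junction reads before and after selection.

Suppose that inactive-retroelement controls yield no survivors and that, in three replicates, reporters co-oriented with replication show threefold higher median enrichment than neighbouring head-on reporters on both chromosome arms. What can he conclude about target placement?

Enrichment combines repair, growth under selection and junction recovery, so a misleading step would have to favour co-oriented insertions on both arms. Tn5 site preference, chloramphenicol selection and plasmid introduction all affect which clones are abundant, while right-hand junctions amplify with differing efficiencies. However, starting abundance and amplification bias largely cancel when each junction is compared with itself, and transformation bottlenecks have no reason to track fork direction.

Kanamycin also rewards stronger expression of the repaired gene, and neighbouring host transcription could add to or oppose that expression. A threefold artefact requires about 1.6 extra doublings, roughly a 10–15% growth advantage throughout overnight selection, for the typical co-oriented clone. That is unlikely when the reporter has its own promoter, the dose is modest and only about 55% of E. coli genes are co-oriented with replication.

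Growth during arabinose induction gives origin-proximal targets more copies to edit. This could produce a severalfold positional gradient, but neighbouring insertions have essentially the same dosage. Agreement between the arms also excludes a simple preference for one reference strand, and the inactive controls show that survival requires the retroelement.

He can conclude that, for this construct under these conditions, co-orientation with replication typically yields about three times as much recovered editing as head-on placement nearby. He should orient the reporter so that it reads from origin towards terminus on either arm. The result suggests a replication-linked strand preference, although it does not establish the mechanism, the absolute editing frequency or the best individual locus.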